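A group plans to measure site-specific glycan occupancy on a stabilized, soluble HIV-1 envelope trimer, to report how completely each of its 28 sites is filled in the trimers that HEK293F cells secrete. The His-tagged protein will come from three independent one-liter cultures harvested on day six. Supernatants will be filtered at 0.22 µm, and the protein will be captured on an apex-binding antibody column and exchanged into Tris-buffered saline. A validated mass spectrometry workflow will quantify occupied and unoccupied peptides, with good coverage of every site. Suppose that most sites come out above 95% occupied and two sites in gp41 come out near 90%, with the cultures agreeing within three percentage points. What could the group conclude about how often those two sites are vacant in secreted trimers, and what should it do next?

The obvious reading is that each gp41 site is vacant about 10% of the time. Measurement error could undermine this, since occupied and unoccupied peptides can ionize differently and spontaneous deamidation can mimic occupancy. However, the validated workflow and good coverage largely answer those concerns. An aberrant culture is also unlikely, given the agreement among three, and a 0.22 µm filter passes trimers whatever their glycans.

The antibody column is harder to dismiss. The claim concerns secreted trimers, but the measurement concerns those that bound and eluted. Apex antibodies generally require a closed trimer and contact glycans, particularly N160. The gp41 sites lie far from that epitope, so direct selection there is unlikely. Yet vacancies in gp41 could loosen the trimer or coincide with missing apex glycans, sending underoccupied trimers into the flow-through. All three cultures would share that bias and still agree, and an accurate peptide assay would not reveal it.

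The group could therefore conclude that each site is vacant on roughly one protomer in ten among antibody-captured trimers. That is not the fraction of trimers carrying a vacancy, since each has three copies of the site. Vacancy across all secreted trimers may be higher, although these data would not establish that.

The next step is to split supernatant from each culture, purifying one portion on the antibody and the other through the existing His tag. Both should undergo identical size-exclusion chromatography before mass spectrometry, because the tag also recovers monomers and aggregates whose glycans could create a false difference. The tag-purified trimer fraction should supply the reported figure. Similar or somewhat greater vacancy is expected there, with moderate confidence in that direction and little basis for predicting the size of any gap.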